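A hasty reader of plant chromosome spreads would declare DNA breaks repaired because the chromosomes look intact in the first meiotic division. They can still fall apart in the second, probably because the pieces were merely tethered to their sister copies. In general, looking right before a stress says little about withstanding it.

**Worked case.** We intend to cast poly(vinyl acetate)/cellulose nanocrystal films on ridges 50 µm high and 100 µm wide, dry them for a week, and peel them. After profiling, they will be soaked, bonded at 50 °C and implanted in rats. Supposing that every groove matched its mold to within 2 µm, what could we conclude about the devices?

The evidence would come from one stage and the claim would concern a later one, with untested demands in between. Such evidence errs toward success. Our faithful groove resembles the intact-looking chromosome, and sealing is the division still to come. We could conclude that casting copies the mold, but calling the devices 50 µm deep would be wrong.

Channels made this way retain only a quarter to a half of their depth after soaking and bonding. To hold their shape, heat-press the dried film, still on its mold, for one hour at 90 °C, and measure sections after bonding. Implantation is a further test, which even pressed 100 µm channels fail. Use a width near 50 µm, which limited animal evidence supports.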